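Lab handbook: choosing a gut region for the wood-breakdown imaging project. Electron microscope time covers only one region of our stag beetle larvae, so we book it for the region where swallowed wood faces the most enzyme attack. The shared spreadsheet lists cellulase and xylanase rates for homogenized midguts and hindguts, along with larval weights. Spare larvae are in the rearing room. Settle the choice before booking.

Picking the highest spreadsheet value could send you to the wrong region, because homogenates include wall enzymes that probably never touch wood.

1. Slit fresh segments, including the midgut's peritrophic membrane, which holds wood away from the epithelium.
2. Rinse out the contents without scraping, so wall enzymes stay behind.
3. Assay walls and contents separately at each region's pH. Include a detergent extract of the particles, since enzymes cling to wood.
4. Book the region with more total luminal activity per gram of larva. Measure this for each species, because the wall's share varies.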